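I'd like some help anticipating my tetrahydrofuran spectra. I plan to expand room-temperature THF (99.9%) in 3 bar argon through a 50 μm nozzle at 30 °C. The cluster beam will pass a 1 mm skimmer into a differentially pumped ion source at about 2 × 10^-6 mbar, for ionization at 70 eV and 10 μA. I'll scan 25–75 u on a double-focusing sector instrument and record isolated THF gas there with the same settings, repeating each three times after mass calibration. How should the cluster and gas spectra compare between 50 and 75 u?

Expansion in argon cools THF enough to form clusters, although the beam will also contain free molecules. A 70 eV electron initially ionizes one molecule. In isolated THF, that ion can only survive or fragment. Within a cluster, it can also lose energy by evaporating neighbours or react with them, particularly by proton or hydrogen transfer. At 2 × 10^-6 mbar, collisions between separate gas molecules and ions are rare, so your gas spectrum is a good unimolecular reference.

For the gas, expect strong peaks of comparable size at 72 u, the molecular ion, and 71 u, from hydrogen loss. The 73 u peak should be roughly 5% of 72 u, mostly from carbon-13. There will be little between 50 and 70 u, and the base peak, at 42 u, lies below this window.

The cluster spectrum should retain 71 and 72 u, but show a clearly larger 73 u peak from protonated THF, with its isotope peak at 74 u. Also look for a smaller enhancement at 55 u, since protonated THF can lose water to give C4H7+. Cooling by neighbours may favour 72 over 71 u, although free molecules in the beam will dilute that change.

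The clearest difference should be the excess at 73 u after isotope correction, with its size depending on how much of the beam is clustered. Intact THF dimer ions, at 144 u and above for most, lie beyond your scan.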